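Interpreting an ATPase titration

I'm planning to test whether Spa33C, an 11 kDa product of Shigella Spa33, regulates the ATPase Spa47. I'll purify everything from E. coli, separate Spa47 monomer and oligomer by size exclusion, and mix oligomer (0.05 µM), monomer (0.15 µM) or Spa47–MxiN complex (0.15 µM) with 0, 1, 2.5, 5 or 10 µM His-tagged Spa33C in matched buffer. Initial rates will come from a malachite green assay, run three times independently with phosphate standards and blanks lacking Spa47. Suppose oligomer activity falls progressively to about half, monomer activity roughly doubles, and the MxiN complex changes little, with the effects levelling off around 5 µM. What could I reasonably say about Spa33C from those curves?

Let's begin with what malachite green sees, which is free phosphate from any source. Our Spa33C could bring in phosphate or a trace of E. coli ATPase, and either would grow with dose. But pre-existing phosphate shifts the intercept rather than the rate, and blanks lacking Spa47, matched at each Spa33C concentration, remove contaminating hydrolysis. A contaminant would also add signal to all three preparations, while interference with colour development would distort all three in the same direction.

Now suppose Spa33C has no particular relationship with Spa47, and we are just adding protein to a dilute enzyme. At 11 kDa, 10 µM is about 0.11 mg/mL, whereas appreciable crowding generally takes tens of mg/mL, so we can dismiss that. A carrier effect is more credible, because this much protein can keep enzyme off the tube walls and might raise monomer activity. But we would then expect the oligomer, our most dilute sample, to benefit too, or at least hold steady. Instead it loses half its activity, and the MxiN complex barely moves. Non-specific contacts would need to activate one form, inhibit another and spare the third, with both effects levelling off at a similar dose. That is possible but much less likely than a saturable interaction. A similarly sized, unrelated His-tagged protein would be a simple confirmation.

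So we can reasonably say that Spa33C differentially regulates Spa47 in vitro, inhibiting the oligomer about twofold, stimulating the monomer about twofold, and having little effect on the MxiN complex. The plateau near 5 µM suggests an interaction in roughly the low micromolar range, although it is not a measured Kd. The curves don't tell us whether Spa33C changes oligomerization or catalysis itself, whether MxiN blocks its binding or only its effect, or whether this regulation controls secretion in Shigella.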